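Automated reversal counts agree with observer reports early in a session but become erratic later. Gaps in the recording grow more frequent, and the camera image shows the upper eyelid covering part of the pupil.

The likeliest cause is a tired observer whose drooping lid hides the pupil, shifting its estimated centre and causing dropouts that get scored as reversals. Use runs of two or three minutes with breaks, lower the camera to look up under the lid, and raise the light level, if possible, to shrink the pupil. Ellipse fitting also tolerates occlusion better than centroid tracking.

Dry eyes are the other candidate. On the video, slow sagging suggests sleepiness, while squinting and frequent blinking call for lubricating drops and less draught.

For existing data, mask about 100 ms either side of each gap, never count a reversal across one, and divide by valid time. If agreement doesn't recover, drop the affected blocks using a fixed data loss threshold, since drowsy observers also report unreliably.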